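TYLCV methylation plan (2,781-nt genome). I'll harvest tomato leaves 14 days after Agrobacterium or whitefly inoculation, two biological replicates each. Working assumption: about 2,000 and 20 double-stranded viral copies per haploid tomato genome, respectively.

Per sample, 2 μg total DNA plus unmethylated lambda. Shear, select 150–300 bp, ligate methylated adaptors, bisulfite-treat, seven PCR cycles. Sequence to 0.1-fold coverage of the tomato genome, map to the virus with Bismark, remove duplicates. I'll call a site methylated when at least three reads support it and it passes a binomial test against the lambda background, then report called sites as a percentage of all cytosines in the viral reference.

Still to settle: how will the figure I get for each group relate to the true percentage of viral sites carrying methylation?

Let's follow the molecules. Adaptor ligation captures double-stranded DNA, so we leave most single-stranded viral genomes behind. At 0.1-fold host coverage, 2,000 copies give roughly 200-fold viral coverage, and 20 copies give twofold. Each cytosine is reported by only one strand, leaving about 100 reads per site for Agrobacterium and one for whitefly. Deduplication may trim the former, but leaves ample depth.

Now we demand three supporting reads. With a Poisson mean of one, even a fully methylated site qualifies only about 8% of the time. At 50% methylation we get roughly 1.4%, and at 20% about 0.1%. Yet every missed site stays in our denominator, and lambda cannot reveal the loss.

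So our Agrobacterium figure should approximate the true percentage for double-stranded viral DNA, missing mainly sites methylated in less than roughly 5–10% of molecules. Our whitefly figure will be at least about twelvefold too low and probably near zero, even if methylation is identical. We need viral enrichment or roughly a hundredfold more sequencing for those samples, then a comparison at matched depth over sites adequately covered in both groups.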